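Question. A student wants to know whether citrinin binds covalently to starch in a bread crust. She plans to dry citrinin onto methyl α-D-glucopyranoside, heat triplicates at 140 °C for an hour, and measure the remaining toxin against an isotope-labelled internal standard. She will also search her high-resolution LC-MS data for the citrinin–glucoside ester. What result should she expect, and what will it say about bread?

Model answer. Ion suppression by so much sugar is the obvious concern for the toxin measurement, but the labelled standard corrects for it.

The larger difficulty is that she asks about a polymer and experiments on a small molecule. Compounds with the same reactive groups can still favour different reactions, so an outcome may belong to the model alone. Here the model is methyl glucoside, which, for unknown reasons, consumes citrinin while giving at most traces of identifiable conjugates. She should expect less toxin and little or no ester. Counting the loss as binding would be unfounded, and taking the empty search to exclude binding would miss products that starch does form.

She should heat citrinin with starch itself, using 200 µg dried onto 100 mg, at 140 °C for 60 minutes, alongside each component alone. Adding 2 mL water and 100 µL heat-stable α-amylase, and holding at 95 °C for 30 minutes, then releases pieces small enough for LC-MS. Because the intact ester is barely seen, she should search for conjugates that have lost both water and CO₂, at m/z 369.154 for one glucose and 531.207 for two.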